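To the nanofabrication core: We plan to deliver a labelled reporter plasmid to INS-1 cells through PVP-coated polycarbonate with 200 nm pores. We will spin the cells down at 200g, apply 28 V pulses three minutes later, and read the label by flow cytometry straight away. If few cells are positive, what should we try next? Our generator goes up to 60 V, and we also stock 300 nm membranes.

Thanks for the details. Your plan presses two surfaces together and expects them to be sealed almost at once. Force can bring things into contact, but closing the last gap may depend on how readily they stick, especially when time is short. Anything meant to pass from one to the other can then escape sideways.

Here, the spin supplies contact, and the cells have three minutes to grip the polymer around each pore. If they don't, current and plasmid probably leak past them. Low uptake would look like weak pulsing or narrow pores, and you could kill cells trying to correct either.

Change the surface first. Centrifugation does not make its chemistry irrelevant: freshly spun INS-1 cells take up very little plasmid on bare or PVP-coated polycarbonate, and limited evidence says that fibronectin is no help. Alumina improves delivery dramatically, probably through better early adhesion.

Send us 200 nm membranes with about 0.6% porosity, and we will add about 12 nm of alumina by atomic layer deposition at 90 °C. Run them beside your present ones with identical pulses and the same three-minute delay, measuring the label immediately. Leave spare cells on each surface, and look for clumping over five hours before you raise the voltage.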